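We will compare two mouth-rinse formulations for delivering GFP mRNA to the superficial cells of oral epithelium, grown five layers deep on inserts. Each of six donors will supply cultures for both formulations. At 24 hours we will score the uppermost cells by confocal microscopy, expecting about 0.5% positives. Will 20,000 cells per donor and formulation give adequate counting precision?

Donor variation is the obvious objection, but testing both formulations in every donor addresses it. I also paused over counting rare positives at a surface, where things lying on a structure are easily credited to it. In a monolayer, unpolarized cells above the junctions can take up a dose and masquerade as delivery to the polarized sheet.

That error requires the top cells to be outsiders to the population of interest. These cultures are deliberately stratified, and the superficial cells are the stated target. Sitting on other cells is their normal position, so scoring the uppermost layer measures the right thing.

The ordinary calculation therefore holds. At 0.5%, 20,000 cells should yield about 100 positives, for roughly ±20% relative counting precision. Proceed as proposed, and compare formulations within donors.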